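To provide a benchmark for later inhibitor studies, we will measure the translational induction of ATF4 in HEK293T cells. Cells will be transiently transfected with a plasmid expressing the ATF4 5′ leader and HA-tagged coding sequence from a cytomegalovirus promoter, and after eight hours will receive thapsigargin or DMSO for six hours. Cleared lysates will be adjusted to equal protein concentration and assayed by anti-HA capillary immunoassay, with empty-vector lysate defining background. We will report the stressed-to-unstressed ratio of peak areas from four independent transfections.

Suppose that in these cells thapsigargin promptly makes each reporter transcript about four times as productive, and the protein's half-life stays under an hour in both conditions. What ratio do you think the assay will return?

The peak area reflects transcript abundance, output per transcript and protein lifetime. With a half-life under an hour, six hours of treatment leaves less than 2% of the protein made beforehand, so both samples report recent synthesis. Plasmid expression will still be rising at fourteen hours, but that rise is shared by samples harvested together. Taking the short half-lives as similar, turnover cancels too.

Transcript abundance might not cancel. Thapsigargin raises cytosolic calcium and activates stress pathways to which the CMV promoter can respond, and stress can protect natural ATF4 mRNA from nonsense-mediated decay. A doubling of reporter mRNA would turn fourfold into eightfold. However, CMV is already very strongly driven in HEK293T cells, and a reporter built from leader and coding sequence ordinarily lacks the downstream exon junctions that promote efficient decay. A modest change is therefore more likely than a doubling, and a shift of 20% either way would give about 3.2 to 4.8.

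The other difference is the normaliser, since thapsigargin suppresses general translation. Total protein, though, is mostly a long-lived pool made before treatment. Cells doubling about daily add roughly 20% in six hours, so even complete arrest would inflate reporter per microgram by only about that much, and partial inhibition by less. The stated fourfold gain per transcript already includes any effect of general repression on the reporter itself.

The assay should return a ratio of about four, perhaps slightly higher, with background-subtracted peaks in the linear range. That is a reasonable benchmark. Measuring reporter mRNA alongside it would document that the induction is translational, and is unlikely to change the figure much.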